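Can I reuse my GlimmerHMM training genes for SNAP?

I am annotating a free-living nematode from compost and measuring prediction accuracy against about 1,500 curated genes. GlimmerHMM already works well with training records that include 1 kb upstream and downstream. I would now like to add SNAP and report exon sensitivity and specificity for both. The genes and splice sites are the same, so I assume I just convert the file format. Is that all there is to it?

Reuse the genes, but let SNAP have its own flank length. Those upstream and downstream bases teach it what intergenic DNA looks like. GlimmerHMM can be quite comfortable with a kilobase that costs SNAP several points of exon accuracy, sometimes about ten, so your good results do not validate the file for SNAP.

Split your genes into training and tuning groups, keeping one chromosome out of both. Write the training group out three times, with 250, 500 and 1,000 bases at either end. Fix the exon offsets and make sure no records vanish. Train each finder on each file, then predict the tuning genes' chromosomes.

Look only inside the known genes, from start codon to stop codon, and require both exon ends to match. Matches divided by annotated exons gives sensitivity, and matches divided by called exons gives specificity. Select a length per finder, check it with resampled training sets, and report a single evaluation on the excluded chromosome.

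Support for 250 bases is limited and may not extend to nematodes. Treat gaps of a point or two as possible noise.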